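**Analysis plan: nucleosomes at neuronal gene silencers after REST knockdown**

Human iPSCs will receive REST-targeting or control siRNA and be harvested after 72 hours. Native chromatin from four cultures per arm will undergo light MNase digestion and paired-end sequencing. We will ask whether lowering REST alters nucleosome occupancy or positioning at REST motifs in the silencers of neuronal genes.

Size limits will be fixed after plotting fragment length against motif distance in each arm. REST sites can generate central fragments of approximately 122–137 bp, so the default 130–200 bp selection could register their disappearance as nucleosome eviction.

If a central cluster overlaps that selection, flanking arrays will be measured at approximately 162–188 bp, provided they resolve from the center. Central fragments will form a separate outcome. Both ranges are provisional, having been defined on averaged profiles from a single iPSC line and its neural derivatives.

Because the higher cutoff could exclude fragile nucleosomes, central gaps will not be scored as nucleosome-free. Findings on whether central particles are factors or nucleosomes are inconsistent between laboratories. We will therefore perform H3 ChIP following light and heavier digestion, plus REST ChIP, in both arms. Intact arrays will not be called REST-independent without evidence that REST has left those sites.

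Absent overlap, the default selection will stand. Otherwise we will report both outcomes and defer assigning the central particle until ChIP is complete.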